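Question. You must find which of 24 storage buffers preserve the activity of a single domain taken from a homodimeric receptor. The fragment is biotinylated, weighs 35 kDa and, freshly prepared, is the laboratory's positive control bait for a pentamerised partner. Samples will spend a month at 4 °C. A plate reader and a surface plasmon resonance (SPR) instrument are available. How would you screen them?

Model answer. Testing a piece of a larger assembly raises the question of whether a blank means anything. Some domains separated from homodimers fail in pentamer plate assays despite binding well by SPR, perhaps through lost pairing. For that to mislead us, the healthy fragment must be undetectable on plates. This one is the positive control, so a lost signal reflects what happened in storage.

I would use the plate assay. Dilute each sample into the same assay buffer, capture a dilution series on streptavidin, add pentamerised partner, wash and develop. Include fresh fragment and tag-only wells. Keep the buffers whose curves most closely match fresh material, and discard those that give no signal.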